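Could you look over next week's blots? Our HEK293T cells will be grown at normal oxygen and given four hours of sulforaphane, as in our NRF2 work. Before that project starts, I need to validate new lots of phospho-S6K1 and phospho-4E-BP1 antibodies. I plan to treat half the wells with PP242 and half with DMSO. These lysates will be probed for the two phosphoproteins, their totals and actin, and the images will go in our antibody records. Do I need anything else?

Your design is enough. PP242 needs extra scrutiny when someone uses it to argue that NRF2 induction requires mTOR. In HEK293T cells at normal oxygen, it prevents drug-induced NRF2 accumulation, whereas Torin1, rapamycin, and serum and amino acid deprivation do not. Results differ between labs, so check that in your own cells if the later project makes such a claim.

These lysates, however, are for testing antibodies. PP242 is your positive control for loss of phosphorylation, and it inhibits mTOR whatever explains its effect on NRF2.

1. Grow the cells in complete medium so that the DMSO lanes have a clear signal.
2. Apply your usual PP242 dose, matching the solvent across wells.
3. Lyse on ice with phosphatase inhibitors and load equal protein.
4. Normalize each phospho signal to its total protein, and confirm the pattern with an independent set of lysates.

Accept each lot if it detects bands of the expected size that fade with PP242 while the total protein remains. Go ahead with the two conditions you planned.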